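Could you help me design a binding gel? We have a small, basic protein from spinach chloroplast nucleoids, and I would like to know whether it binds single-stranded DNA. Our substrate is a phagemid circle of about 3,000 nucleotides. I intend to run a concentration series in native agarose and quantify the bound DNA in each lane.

Look on both sides of free DNA. HIV-1 NCp7 shrinks dilute M13 circles so that they migrate faster, and scoring only slow material misses those complexes. Your protein and smaller circle may behave differently, so build in a test.

Titrate through saturation on 1 ng/µL DNA in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT. After 30 minutes at 37 °C, digest half of every reaction, including the DNA-only control, with SDS and proteinase K. Compare the halves in 1% agarose.

A fast band that persists after digestion calls for checking degradation or lasting refolding. One that returns to the free position is a shift, although you need light scattering before attributing it to compaction. Where bands only slow, score retardation under those conditions. Where there are only smears or loaded wells, repeat with both partners diluted. Should the DNA not move at all, compaction could be offsetting retardation, so switch to a binding assay in solution.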